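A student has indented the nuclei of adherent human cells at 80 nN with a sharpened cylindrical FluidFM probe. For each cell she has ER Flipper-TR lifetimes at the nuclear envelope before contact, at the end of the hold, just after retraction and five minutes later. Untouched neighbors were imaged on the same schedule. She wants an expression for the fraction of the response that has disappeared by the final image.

Begin with what contributes to each reading. Let B be the baseline lifetime and L the increase caused by loading. After subtracting the drift seen in untouched neighbors, the last value in contact is H = B + L.

At time t after retraction, a fraction f(t) of that increase remains, and withdrawal may add a term W(t):

τ(t) = B + L·f(t) + W(t).

W matters when a pyramid leaves a deep indentation. That movement appears to stress the cell again, lifting envelope and ER lifetimes above their held values, so f cannot be read directly. This student used a sharpened cylinder, which loads more locally and leaves lifetime level or slightly lower on withdrawal. She can set W to zero and treat retraction as ordinary unloading.

Substituting L = H − B gives the recovered fraction:

R(t) = 1 − f(t) = [H − τ(t)] / (H − B).

She should calculate R at five minutes for each cell with a clear loading response, then summarize across cells. Zero means no recovery of the lifetime signal, and one means a return to baseline.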